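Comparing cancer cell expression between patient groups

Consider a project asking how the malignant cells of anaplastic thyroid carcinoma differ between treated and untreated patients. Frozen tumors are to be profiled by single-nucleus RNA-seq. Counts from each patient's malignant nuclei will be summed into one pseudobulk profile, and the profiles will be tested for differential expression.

The comparison depends above all on which nuclei enter each sum. Certain anaplastic thyroid tumors are dominated by nuclei with high mitochondrial counts and acceptable gene numbers, while others are not. Among these nuclei are epithelial-derived ones thought to be malignant. A conventional 5% mitochondrial threshold can therefore leave one patient well represented and reduce another to a small remnant, distorting the contrast between groups.

The analyst should begin with tissue of RNA integrity number 7 or greater, correct for ambient transcripts and eliminate doublets. Count and gene requirements stay unchanged, while the mitochondrial threshold rises to 50% of UMIs. This value retains the cluster, without having been shown to outperform stricter ones. Mitochondrial content is regressed out with SCTransform for clustering, and the high-mitochondrial nuclei are then subclustered.

Several markers are needed for each lineage, because anaplastic cells can resemble fibroblasts and ambient thyroglobulin can mislead. A profile counts as debris only when sparse genes and sparse intronic reads coincide with no recognizable lineage. Remove those profiles, then sum raw counts over all of each patient's probable malignant nuclei, including the high-mitochondrial ones.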